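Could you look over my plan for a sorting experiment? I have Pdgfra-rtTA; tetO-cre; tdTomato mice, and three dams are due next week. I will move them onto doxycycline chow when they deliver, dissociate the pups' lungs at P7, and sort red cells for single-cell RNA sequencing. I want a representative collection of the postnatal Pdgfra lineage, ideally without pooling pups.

Your only source of doxycycline is food that newborns do not eat. Milk probably carries too little, so you risk leaving much of the lineage in the negative gate. Injecting the dam would still rely on milk.

Keep the dams on ordinary chow until delivery to avoid labeling embryonic lineages. At P0, weigh each pup and inject it intraperitoneally with doxycycline at 100 mg/kg. A 10 mg/mL solution in sterile saline requires 10 µL per gram, so a 1.4 g pup receives 14 µL. Use a 30-gauge or finer needle and watch for leakage. Then feed the dams 625 mg/kg doxycycline chow until P7. Your sorted population will reflect driver activity across that week.

Before paying for libraries, stain cells from the first litter for PDGFRα and determine what fraction of the positive cells are red. Undosed pups of the same genotype should have very few red cells. The advantage of injection is reportedly large, but the evidence is only qualitative, so add a chow-only litter if you want to measure it.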